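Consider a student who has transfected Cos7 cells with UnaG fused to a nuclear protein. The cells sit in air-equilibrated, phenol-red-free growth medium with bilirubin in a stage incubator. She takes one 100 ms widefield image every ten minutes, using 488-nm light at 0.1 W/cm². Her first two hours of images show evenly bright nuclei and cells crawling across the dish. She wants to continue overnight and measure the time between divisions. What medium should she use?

She should keep the medium she has. Recall when UnaG calls for something different. In single-molecule localization imaging, we illuminate continuously at around 300 W/cm². Bound bilirubin is rapidly photo-oxidized, many flashes are too dim to detect in air, and prolonged exposure can freeze the cells' movement. There we add glucose oxidase and catalase along with bilirubin, which slows off-switching about fivefold and protects the cells.

Now look at her illumination. It is three thousand times weaker, and it is on for a tenth of a second at a time. Each image delivers 0.01 J/cm², so the whole night adds up to roughly 1 J/cm². A localization experiment delivers that in a few milliseconds. She is also measuring whole nuclei, so she has no single flashes to lengthen. Removing oxygen overnight would only risk disturbing the divisions she wants to time.

She can therefore go ahead with normal temperature and gas control, keep her usual unilluminated control, and count the frames between successive mitoses in each lineage.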